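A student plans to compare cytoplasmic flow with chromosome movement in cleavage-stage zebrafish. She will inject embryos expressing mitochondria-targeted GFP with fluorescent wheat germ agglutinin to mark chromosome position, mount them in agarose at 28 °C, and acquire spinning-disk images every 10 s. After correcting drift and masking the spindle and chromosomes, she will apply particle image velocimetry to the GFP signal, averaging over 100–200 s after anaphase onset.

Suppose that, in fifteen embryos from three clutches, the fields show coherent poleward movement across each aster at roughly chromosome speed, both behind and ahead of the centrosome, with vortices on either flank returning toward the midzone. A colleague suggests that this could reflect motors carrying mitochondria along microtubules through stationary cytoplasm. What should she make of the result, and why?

The obvious reading is that the cytoplasm flows poleward in bulk, with the asters and chromosomes moving along with it.

Mitochondria are motor cargo, however, so they need not be passive tracers. For the colleague to be right, their movement would have to follow the microtubule tracks. Astral microtubules radiate from the centrosome, so transport along them should mainly converge on it or spread away from it. Here, mitochondria behind and ahead of the centrosome travel in the same direction. Through stationary surroundings, that would require minus-end transport on one side and plus-end transport on the other, both happening to match chromosome speed. Radial transport also gives no natural explanation for the flanking vortices, whereas an incompressible fluid in a closed cell must circulate back when a large region moves forward.

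With this pattern reproduced across fifteen embryos and three clutches, the bulk-flow reading holds. She can conclude that anaphase chromosomes move together with the surrounding cytoplasm at roughly the same speed.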